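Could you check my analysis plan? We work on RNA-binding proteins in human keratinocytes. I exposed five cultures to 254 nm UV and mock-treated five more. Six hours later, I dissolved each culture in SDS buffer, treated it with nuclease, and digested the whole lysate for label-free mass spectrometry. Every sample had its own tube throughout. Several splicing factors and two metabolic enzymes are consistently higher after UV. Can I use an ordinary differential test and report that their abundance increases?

Yes, the ordinary analysis fits. Separate tubes become a problem when people collect a Trizol interphase and interpret UV enrichment as RNA binding. Crosslinked complexes increase recovery of free protein in that layer, so those experiments need isotope-labeled cells pooled before extraction and an RNase-dependent gel shift. You digested whole lysate to measure abundance, so there was no interphase for free protein to be carried into.

I would proceed as follows.

1. Check identification counts, missing values and agreement among replicates, and look for effects of run order.
2. Log-transform and normalize the intensities, keeping proteins supported by several peptides.
3. Compare UV with mock treatment using a moderated t-test, with each culture as one replicate. Include preparation batch in the model if there was more than one.
4. Apply the Benjamini–Hochberg correction, and report fold changes with confidence intervals.
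5. Confirm the changes you care most about by immunoblotting whole lysate, normalized to total protein.

Proteins that pass can be described as more abundant six hours after irradiation.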